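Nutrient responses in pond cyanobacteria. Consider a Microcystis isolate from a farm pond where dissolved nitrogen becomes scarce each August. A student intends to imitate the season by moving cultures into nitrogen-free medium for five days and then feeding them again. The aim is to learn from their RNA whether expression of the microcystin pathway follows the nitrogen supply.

Most beginners would assay one familiar synthesis gene. That choice can hide or invert the apparent response. In one laboratory strain, nitrogen shortage reduces microcystin per cell, but RNA-seq registers decreases, increases and no detectable change among the cluster's genes. An unchanged marker therefore says nothing certain about the rest. The thorough design, whose advantage over smaller ones remains unmeasured, follows three starved and three fed cultures daily, continuing after refeeding. Unless a marker is validated for the isolate and treatment, sequence strand-specifically and present each gene beside product per cell.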